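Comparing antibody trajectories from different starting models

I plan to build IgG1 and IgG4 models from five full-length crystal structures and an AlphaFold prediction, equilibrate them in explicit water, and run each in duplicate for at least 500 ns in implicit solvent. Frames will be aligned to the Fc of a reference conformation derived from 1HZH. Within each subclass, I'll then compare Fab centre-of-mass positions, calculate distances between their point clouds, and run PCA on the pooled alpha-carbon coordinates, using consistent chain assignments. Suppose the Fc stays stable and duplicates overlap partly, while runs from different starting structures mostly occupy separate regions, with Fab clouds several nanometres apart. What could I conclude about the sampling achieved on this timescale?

You could conclude that, under this protocol, runs of about 500 ns explore the neighbourhood of their starting conformations but do not converge on the overall distribution of Fab positions.

Models with the same sequence, disulfide connectivity and simulation conditions should eventually sample the same distribution, wherever they begin. Your duplicates resemble each other more than they resemble runs from other structures, so the trajectories still remember their starting points. Their only partial overlap suggests that even local sampling is incomplete.

Could the Fc alignment create the separation? The Fabs sit on a long lever arm, so small fitting differences are magnified. However, an error of a few degrees at roughly 7 nm moves a Fab by only about half a nanometre. With a stable Fc and consistent chain assignments, that cannot account for gaps of several nanometres.

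Slow exchange is physically reasonable, because moving between arrangements requires the hinge to reorganise and Fab–Fc contacts to break and re-form. The stable Fc shows only that this part of the molecule holds its structure.

Pooling the runs therefore gives a broader view of the arrangements accessible in your model than any one run does, but the cluster sizes reflect your choice of starting structures and are not equilibrium populations. Estimating those populations, or comparing them between IgG1 and IgG4, would require longer or enhanced sampling with repeated transitions between the regions.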